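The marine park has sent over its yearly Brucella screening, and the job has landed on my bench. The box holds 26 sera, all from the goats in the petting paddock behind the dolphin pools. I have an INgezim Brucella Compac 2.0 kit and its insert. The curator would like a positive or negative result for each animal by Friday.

I will dilute these sera exactly as the insert specifies for goats. Livestock dilutions cause trouble when carried over to dolphins, whose concentrated serum can block the kit's antibody without any Brucella exposure, and for them I would provisionally use 1:20. These tubes contain goat serum, for which the kit was validated, so extra dilution would only risk missing weak positives. I will check the plate controls, apply the manufacturer's cut-off and refer any reactors for routine confirmation.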